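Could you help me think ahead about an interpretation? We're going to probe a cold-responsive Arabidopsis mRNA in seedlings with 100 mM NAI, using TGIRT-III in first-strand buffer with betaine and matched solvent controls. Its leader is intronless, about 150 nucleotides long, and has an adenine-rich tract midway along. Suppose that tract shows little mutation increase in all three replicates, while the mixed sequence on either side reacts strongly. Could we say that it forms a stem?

Poor entry of the reagent is the usual objection to a quiet region, but strongly reactive flanks would dispose of that.

The harder issue is that your claim rests on missing signal, just where the material itself changes. When detection takes several steps, a weak link in any of them looks the same as having nothing to detect, and the links needn't be equally strong for every material.

For you, the steps are modification by NAI and miscopying by the enzyme, and the change is from mixed sequence to mostly adenine. An open tract could thus produce a reproducible trough, and send you off making mutants to disrupt a nonexistent stem.

With this reagent and enzyme, provisionally expect adenine to show the smallest increase of the four bases. It responds strongly when NAI adducts are counted as stops, which hints that TGIRT-III converts them to mutations inefficiently, but mutation rates can't exclude lower modification. Either way, the trough alone wouldn't establish a stem.

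Sequence ribosomal RNA from the same samples, keeping positions with at least 1,000 reads in both treated and control libraries. See what increase its accessible, unpaired adenines give. If they are as weak as those in your tract, suspect the assay. Then compare the tract with its flanks using only the other three bases. Propose pairing if those are also low across the tract, and if too few remain to judge, report its structure as undetermined.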